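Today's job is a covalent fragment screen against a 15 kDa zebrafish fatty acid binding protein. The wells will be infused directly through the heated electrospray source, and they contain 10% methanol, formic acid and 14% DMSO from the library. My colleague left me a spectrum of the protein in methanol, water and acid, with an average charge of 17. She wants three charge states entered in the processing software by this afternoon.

The wells contain 14% DMSO, and her reference contains none. Although DMSO concentrates in evaporating droplets, at this level it can remove two or three charges, even from acid-unfolded protein. Windows around 17+ could therefore miss much of my signal. Multiplying 17 by 0.85–0.9 suggests a centre near 15+, so I will pencil in 14+ to 16+. Results differ between labs, so before committing I will infuse protein in the exact well solvent, with the final source settings, and keep the three neighbouring states with the largest summed intensity.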